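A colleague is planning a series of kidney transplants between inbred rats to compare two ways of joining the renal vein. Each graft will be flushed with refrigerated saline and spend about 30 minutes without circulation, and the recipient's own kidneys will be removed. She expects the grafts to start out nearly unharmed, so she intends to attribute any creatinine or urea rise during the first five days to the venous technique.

Make histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C the default flush, and measure the background injury before blaming either technique.

In young male F344 rats whose kidneys are flushed in place, cold saline with 30 minutes of ischemia causes worse injury than clamping alone, lasting through about day 5. The added vessel surgery may contribute, but with identical surgery HTK gives a smaller urea rise over the first three days. If grafts behave similarly, saline could add damage throughout her observation window and obscure the difference she wants to see.

Transplantation is a different setting, and results differ between labs even for flushing in place, so she should check. Using one venous technique, she can compare 4 °C saline with 4 °C HTK at equal pressure and ischemia time. She should include shams and an unflushed group with the same vessel surgery, measuring creatinine and urea at baseline and on days 1, 3 and 5.

I recommend proceeding with HTK, and returning to saline only if it matches both HTK and the unflushed group with narrow confidence intervals.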